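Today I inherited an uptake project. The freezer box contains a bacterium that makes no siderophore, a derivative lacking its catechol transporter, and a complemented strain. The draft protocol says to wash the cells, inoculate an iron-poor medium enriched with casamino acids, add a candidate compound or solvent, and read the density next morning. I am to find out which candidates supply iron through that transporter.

Can I really label the solvent wells "no siderophore"? Commercial casamino acids may bring their own catechol-like iron carriers. The parent could then thrive unaided while the mutant fails, and I would miss useful candidates and think the mutant sickly. Chelex strips metals, so I cannot count on it to remove organic ligands. Nobody has established how many suppliers or genera this affects.

My first plate will therefore contain no candidates. Parent and mutant each get four conditions: base medium, base with casamino acids, and both of those with about 20 µM FeCl₃. A supplement-dependent parent advantage that iron erases suggests a hidden ligand, and the complemented strain should regain that advantage. A gap that survives iron suggests another defect.

I would rather screen in the base medium, with purified amino acids if needed. I will start once both strains struggle without ligand, both grow with iron, and a known catechol rescues the parent alone. A candidate counts if its blank-corrected OD gain over solvent falls in the mutant and recovers with complementation.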